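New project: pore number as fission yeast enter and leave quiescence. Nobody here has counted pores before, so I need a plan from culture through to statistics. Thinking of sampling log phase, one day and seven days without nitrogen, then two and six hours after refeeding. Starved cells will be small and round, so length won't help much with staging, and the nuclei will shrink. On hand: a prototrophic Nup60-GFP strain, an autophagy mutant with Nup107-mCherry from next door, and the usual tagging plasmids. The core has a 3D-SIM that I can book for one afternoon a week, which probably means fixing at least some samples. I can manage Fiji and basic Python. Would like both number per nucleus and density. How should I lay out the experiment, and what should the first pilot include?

Use Nup60-GFP throughout and fix every time point.

1. Cross it into the autophagy mutant, selecting prototrophs without mCherry. Different tagged nucleoporins can give different counts even at equal brightness, which could pass for an autophagy effect. Auxotrophy compromises starvation survival.
2. Grow in EMM at 30°C to OD600 0.2 to 0.4, wash three times in nitrogen-free EMM, and refeed with EMM. Keep your five time points and plate for viability, since the mutant may be dying by day seven.
3. Start with 4% methanol-free formaldehyde for 15 minutes, and mount on lectin-coated 1.5H coverslips. Stage by septation, nuclear number and flow cytometry for DNA content.
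4. Pilot wild type in log phase and after one day's starvation, live and fixed, with 20 nuclei each and roughly 120 nm z steps. Include starved untagged cells for autofluorescence, and image stored cells a week later. If GFP fades, try a GFP nanobody.
5. Detect spots with TrackMate, fit an ellipsoid to their coordinates in Python, and divide count by surface area. Expect very roughly 100 spots in log phase, but establish your own Nup60-GFP baseline. SIM merges close pores, especially at high density, so cross-check against total widefield rim intensity.
6. Run three independent cultures per strain, with 50 nuclei per sample, imaging both genotypes together. Allow about six afternoons. Analyse culture means for genotype, time and their interaction, with culture as a random effect. Report number and density both raw and relative to each experiment's log phase wild type.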